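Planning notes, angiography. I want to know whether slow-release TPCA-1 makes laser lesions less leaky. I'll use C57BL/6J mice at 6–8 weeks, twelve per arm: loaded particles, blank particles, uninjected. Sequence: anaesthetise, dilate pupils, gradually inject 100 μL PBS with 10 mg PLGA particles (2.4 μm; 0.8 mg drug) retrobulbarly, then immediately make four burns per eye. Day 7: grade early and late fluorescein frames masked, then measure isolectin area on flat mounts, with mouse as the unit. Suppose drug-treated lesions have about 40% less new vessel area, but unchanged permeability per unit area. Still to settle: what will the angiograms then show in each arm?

Your injection comes before the lesion exists, so I would start there. A volume of 100 μL is several times that of a mouse globe and will cause temporary proptosis. It stays outside the sclera and spreads through the orbit, however, so retinal detachment is unlikely. To mimic a drug effect, injury would have to differ between loaded and blank particles, which share the same volume and solids. Blank versus uninjected will reveal any procedural effect. Just confirm retinal perfusion, clear focus and a rupture bubble when lasering.

The fluorescein then travels in blood, where some binds albumin, some becomes a weakly fluorescent glucuronide and much is excreted. None of this should differ appreciably between arms, and particles behind the sclera cannot block your view. At the lesion, some dye stays in the vessels, giving the early spot, while some escapes to pool, stain scar tissue or be cleared. With similar perfusion, escape scales with permeability times vessel area, so 60% of the area gives roughly 60% of the leak.

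The last step, grading, discards some of that information. A smaller lesion still brightens and spreads, and 40% less area means only about 23% less diameter. Some treated lesions will therefore keep their grade, which should blunt the difference, although less escaping dye should move borderline lesions down.

Expect blank and uninjected eyes to look alike, with early spots that become bright, spreading late patches. Drug-treated eyes should show smaller early spots and smaller, probably somewhat fainter late patches, with roughly 40% less total leakage and fewer top-grade lesions. Measure late area and the integrated early-to-late signal gain on unsaturated frames alongside the grades, keeping injected and fellow eyes separate if you inject one side. The lesions will leak less because they contain less new vessel, so this would not be evidence of tighter vessel walls.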